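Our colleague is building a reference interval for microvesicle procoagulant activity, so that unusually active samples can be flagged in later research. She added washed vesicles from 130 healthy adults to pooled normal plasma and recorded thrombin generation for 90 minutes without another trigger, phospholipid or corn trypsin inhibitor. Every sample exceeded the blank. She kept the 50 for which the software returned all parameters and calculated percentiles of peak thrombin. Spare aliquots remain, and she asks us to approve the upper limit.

The limit should wait. The discarded samples are probably the weakest, whose curves never finished, so the interval describes the most active donors. Restoring their peaks will not help, because unfinished curves lack the alpha-2-macroglobulin correction and read too high.

She should remeasure everyone with the plasma's tissue factor pathway inhibitor (TFPI) blocked, since it damps weak vesicle triggers.

1. Collect a pool in low-contact-activation citrate tubes, discarding the first, to keep blanks flat. Spin at 2,000 g for 15 minutes, pool, respin and freeze at −80°C.
2. Incubate thawed plasma, including calibrator plasma, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Titrate, starting at 100 µg/mL.
3. Mix 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin, keeping her omissions. Warm for 10 minutes, add calcium and substrate, and read for 90 minutes.

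Because validation is limited, she should first check that previously rejected samples finish and treated blanks remain flat. The recalculated percentiles will apply only under these conditions and cannot establish anyone's thrombosis risk.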